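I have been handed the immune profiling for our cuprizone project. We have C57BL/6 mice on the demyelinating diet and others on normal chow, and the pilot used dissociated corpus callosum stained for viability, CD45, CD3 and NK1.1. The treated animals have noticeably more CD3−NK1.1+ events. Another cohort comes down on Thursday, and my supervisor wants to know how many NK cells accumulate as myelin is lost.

I must assign lineage before I look at NK1.1. Microglia and macrophages are CD45+ and CD3−, so nothing in the pilot gate removes them if they carry that marker. They can carry it in symptomatic SOD1-G93A spinal cord, where microglia also upregulate its gene, Klrb1c. That suggests real expression, which Fc block and an isotype control would not expose. The evidence is from one model and labs disagree, so I need to test whether it applies to cuprizone.

For Thursday, I will add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a, along with counting beads.

Among live singlets, I will separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes. Both CD45-high gates need an F4/80 check, since bright CD45 does not make a cell a lymphocyte. I will not dump CD11b+ cells, because that would lose mature NK cells.

Next I will read NK1.1 in each compartment against its own background. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells go into my NK total. CD49a will help distinguish type 1 innate lymphoid cells, and CD3+NK1.1+ cells get their own column.

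For each compartment, the NK1.1+ count is its total count times its positive fraction. Its share of the rise is its cuprizone-minus-chow difference divided by the summed difference. Keeping both totals and fractions will show whether cells became more numerous or gained the marker.

I will also backgate the pilot definition onto CD45 versus CX3CR1 in the new files. If an NK increase survives myeloid exclusion, I will confirm it with NKp46 in sections, using spleen as a positive control. If the events fall among microglia, I will sort those and measure Klrb1c.

For now, I can tell my supervisor only that CD45+CD3−NK1.1+ cells increased, and that they may not be lymphoid.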